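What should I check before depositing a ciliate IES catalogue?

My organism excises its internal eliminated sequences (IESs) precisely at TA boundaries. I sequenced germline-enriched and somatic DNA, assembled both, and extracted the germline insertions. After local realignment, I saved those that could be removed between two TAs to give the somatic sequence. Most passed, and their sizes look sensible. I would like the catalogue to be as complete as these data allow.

Filtering insertions one deletion at a time is standard, but it assumes that each gap holds one IES. When just a few retained nucleotides separate two elements, the aligner reports them together. Removing everything between the outer TAs takes away the spacer and a TA that should stay, so you lose both calls.

Keep those failures. Separately, map germline reads to the somatic assembly and mark positions with excess alignment ends, without requiring TA. For positions missing from your catalogue, fetch the failed insertion or assemble the region again.

At each candidate, look for neighboring somatic TAs and search the germline segment for the same pair with the same spacer. Try spacers from one base up to the distance your aligner reliably resolves. Enter two IESs when both are TA-bounded, meet your confident minimum length, sum to the net insertion length, and leave the exact somatic sequence. Flag ambiguous splits.

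This rescue has not been benchmarked, and how common such pairs are is uncertain. AT-rich DNA invites chance matches, so examine reads across the spacer and outer junctions, and amplify and sequence some sites from a fresh DNA preparation.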